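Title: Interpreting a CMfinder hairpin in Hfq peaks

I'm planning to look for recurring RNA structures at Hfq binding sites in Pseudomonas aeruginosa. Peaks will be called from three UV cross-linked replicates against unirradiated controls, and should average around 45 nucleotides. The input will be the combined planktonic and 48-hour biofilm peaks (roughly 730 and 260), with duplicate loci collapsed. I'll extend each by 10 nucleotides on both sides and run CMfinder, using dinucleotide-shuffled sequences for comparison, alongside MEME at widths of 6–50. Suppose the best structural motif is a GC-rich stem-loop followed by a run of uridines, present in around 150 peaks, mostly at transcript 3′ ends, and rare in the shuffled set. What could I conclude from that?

CMfinder searches unaligned sequences for a shared combination of sequence and base pairing, and the motif need only occur in a subset. Your extended peaks, at about 65 nucleotides, are long enough to hold a hairpin and its tail. Dinucleotide shuffling preserves composition while disrupting ordered pairing, so rarity in the shuffled set argues against hairpins arising simply from this organism's high GC content.

A GC-rich stem-loop followed by uridines at a transcript's 3′ end is the signature of a Rho-independent terminator. You could conclude that these terminators are a recurring feature of Hfq binding sites in P. aeruginosa, accounting for roughly 15% of your peaks, or somewhat more once duplicates are collapsed. That fits the established binding of U-rich 3′ tails to Hfq's proximal face. MEME may recover the uridine run, although it does not model the pairing.

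Planktonic peaks outnumber biofilm peaks by nearly three to one, so could pooling mislead you? It could bury a rare biofilm-specific motif, which would matter if you were claiming that the conditions share the same preferences. It cannot create 150 terminator-like sequences at distinct loci, and your conclusion stands whichever condition supplied them.

I would report that a substantial subset of Hfq cross-linking sites maps to predicted intrinsic terminators, consistent with Hfq recognizing the U-rich 3′ ends of its RNA partners.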